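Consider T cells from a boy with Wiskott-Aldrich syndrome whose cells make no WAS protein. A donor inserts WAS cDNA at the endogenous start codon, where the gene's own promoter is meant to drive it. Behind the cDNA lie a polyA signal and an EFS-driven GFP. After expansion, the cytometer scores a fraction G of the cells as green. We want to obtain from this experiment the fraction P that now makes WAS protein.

The natural first move is to set P = G. But green requires only a donor with active EFS, whereas protein requires correct insertion and native transcription. Thus P = G × r, where r is the share of green cells meeting both conditions. EFS may suppress native transcription despite the polyA, so r can approach zero. This risk rests on one other locus, so measure r as the background-corrected WAS-stained fraction divided by G.

To bring r towards one, remove the stop codon, intervening polyA and EFS, and join cDNA to GFP through P2A. One transcript now supplies both. Confirm by staining.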